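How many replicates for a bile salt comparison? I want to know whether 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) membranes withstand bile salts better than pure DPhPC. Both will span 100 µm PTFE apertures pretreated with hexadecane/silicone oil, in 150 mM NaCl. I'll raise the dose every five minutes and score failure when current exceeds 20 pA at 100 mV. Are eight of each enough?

Best answer: Before counting, notice that two different materials will pass through a single preparation. When candidates have different requirements, the one served worse looks inferior, and replication only makes that error more precise.

People who assemble gene transcripts from sequencing reads meet this. Gentle trimming of the reads suits some programs but costs another many genes, probably because leftover errors trouble it more.

Your shared preparation is the oil left around the aperture. If it gives the hybrids extra baseline current, they will start nearer your failure threshold, or beyond it, and you could conclude that the polymer makes membranes vulnerable to bile salts.

There is specific reason to expect this. The hybrid is reported to leak with hexadecane/silicone oil but seal with hexadecane alone, whereas DPhPC works with either. The report is qualitative, and the mechanism is unsettled.

Use silicone-free chambers and films, pretreat both groups with 4% v/v hexadecane in pentane, and allow two minutes for evaporation. Before dosing, aim for less than 10 pA at 100 mV, after subtracting the zero-voltage current, and check capacitance to exclude an oil plug. Then run a few independent membranes of each kind, and choose your replicate number from the scatter under that pretreatment.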